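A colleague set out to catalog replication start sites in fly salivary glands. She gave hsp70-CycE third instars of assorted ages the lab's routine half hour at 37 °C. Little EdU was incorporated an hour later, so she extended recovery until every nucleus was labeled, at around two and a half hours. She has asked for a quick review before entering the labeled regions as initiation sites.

These slides cannot support that catalog. Universal labeling shows that every nucleus is replicating, but some will have begun long before others. A 37 °C shock postpones and staggers entry, most likely because its shutdown of transcription wears off unevenly. Longer recovery merely lets the first nuclei move beyond their start sites.

The essential correction is to repeat the half hour at 35 °C, which compresses entry into roughly 20 minutes. She should also take only animals nearing pupation, since younger glands are still cycling naturally. After 70–90 minutes on the bench, she should dissect, supply 4 µM EdU in PBS for 7–10 minutes, and fix without delay.

No exact optimum has been established, so she should first sample every ten minutes between 60 and 100, including unshocked controls of the same stage. She should judge these by pattern. A few dozen bright sites in decondensed chromatin mark the beginning, and paired stripes come next. Signal restricted to thick bands and the chromocenter suggests a lingering natural round and should be excluded.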